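ACSA-2 staining is meant to pull astrocytes out of dissociated mouse brain so that their RNA can be read. Yet dimly stained particles bring neuronal and vascular RNA with them, possibly because they carry bits of astrocyte membrane. Collecting every positive therefore gives a mixed profile under one cell's name.

The synapsin promoter is meant to switch on delivered genes only in neurons. In the newborn gerbil cochlea, it can work in most inner hair cells too, perhaps because of the dose. The shared pattern is that being marked is mistaken for being the target.

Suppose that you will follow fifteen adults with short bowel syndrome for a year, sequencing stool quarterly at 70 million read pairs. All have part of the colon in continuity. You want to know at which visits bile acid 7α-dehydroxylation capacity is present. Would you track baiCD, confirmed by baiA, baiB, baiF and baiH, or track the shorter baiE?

Both options identify a population by markers in an unusual habitat, where any unintended bearer will raise the count.

| Part | Brain | Cochlea | Stool |
|---|---|---|---|
| Marker | ACSA-2 | Promoter activity | Five bai genes |
| Target | Astrocytes | Neurons | Producers |
| Also selected | Neuronal and vascular material | Hair cells | Probably nonproducers with homologs |
| Independent check | Contaminant RNAs | Cell-type stains | Fecal bile acids |

The first option could show uninterrupted capacity in someone who never had it. Its confirmations add little, because all five genes can be detected in short bowel samples holding almost no secondary bile acids. Track baiE, a choice that comes from limited observation and can't be deduced from the table.

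- Require two independent baiE fragments, starting at 80% identity over 30 residues.
- Record baiG and baiI as support. Their absence doesn't rule out production.
- Compare some calls with measured deoxycholic and lithocholic acids.
- Include Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25 as references. Narrow references make negatives doubtful, while weaker thresholds can count baiE-like genes from outside complete operons.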